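A linker lying backwards in a binding groove caught my attention today. In peptide fusions to the protein 14-3-3, a kinase supplied to phosphorylate the peptide probably also modifies a similar-looking linker site, which then binds in its place.

I also read that hydrochloric acid, used to remove a protecting group, can swap bromine for chlorine on very electron-rich rings, probably by reversing bromination. Proton NMR can miss the impostor. Both preparations do an extra job unnoticed.

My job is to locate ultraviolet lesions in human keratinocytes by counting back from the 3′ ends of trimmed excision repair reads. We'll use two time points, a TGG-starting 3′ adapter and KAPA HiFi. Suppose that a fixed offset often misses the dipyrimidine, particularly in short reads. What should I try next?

I too am trusting a preparative enzyme to act at one site, when similar sites could give extra products. An insert's TGG is my linker site. KAPA HiFi can amplify fragments lacking the adapter, probably by priming there, and trimming then strips those bases. Like the NMR, alignment looks fine. But the end has moved toward the lesion, so counting back overshoots.

Before adjusting offsets, I'll tabulate the three downstream genomic bases by read length. If TGG exceeds chance, I'll discard all reads it follows. A length cutoff won't do, since genuine and shortened reads overlap. Then I'll refit the offset on the remainder.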